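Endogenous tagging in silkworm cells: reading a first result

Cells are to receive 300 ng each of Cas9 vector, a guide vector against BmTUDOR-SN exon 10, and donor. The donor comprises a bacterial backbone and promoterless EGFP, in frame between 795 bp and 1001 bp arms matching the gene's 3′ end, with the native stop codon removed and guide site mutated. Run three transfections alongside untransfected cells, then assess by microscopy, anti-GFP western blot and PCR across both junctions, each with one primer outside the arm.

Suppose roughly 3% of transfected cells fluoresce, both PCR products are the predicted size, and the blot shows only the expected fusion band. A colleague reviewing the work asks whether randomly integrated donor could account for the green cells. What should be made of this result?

Consider what a donor molecule needs to make a cell green. It enters without a promoter, so while it sits free in the nucleus it should produce little protein. If end joining inserts it at random, it must land in an active gene, correctly oriented and in frame, or acquire a promoter and a usable start codon. That can happen, but it would have to happen remarkably often to explain 3% of cells. Such events would also produce assorted or truncated proteins, whereas you see only the full-sized fusion. The 795 bp arm cannot supply the rest of TUDOR-SN.

A donor used to repair the Cas9 break instead puts EGFP under the native promoter, and the mutated guide site protects it from recutting. Leftover donor could conceivably generate junction products by template switching during PCR, but that would not create the fusion protein on your blot.

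I would read this as successful targeted tagging, with roughly 3% of cells expressing the endogenous fusion. Random integration is unlikely to account for more than a small minority of them. Silent donor copies may exist elsewhere, and you have not shown that every allele is tagged, but neither changes that conclusion.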